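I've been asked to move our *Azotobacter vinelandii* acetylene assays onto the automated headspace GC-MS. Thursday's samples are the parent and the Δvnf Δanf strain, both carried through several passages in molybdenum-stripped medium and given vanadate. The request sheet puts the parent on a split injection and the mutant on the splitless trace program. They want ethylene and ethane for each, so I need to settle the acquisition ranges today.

The trace program assumes an almost inactive mutant. But this strain piles up NifDK and can still make vanadium cofactor, which plausibly ends up inside it. I should expect about as much ethylene as from the parent, and that could overload a trace run.

I'll give both strains the parent's ethylene settings, then measure ethane separately, expecting around 0.6% of ethylene and verifying that I could see 0.3%. Finding ethane won't mean that Vnf or Anf protein is present. Support for all this is slim, so I'll pilot one vial of each first.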